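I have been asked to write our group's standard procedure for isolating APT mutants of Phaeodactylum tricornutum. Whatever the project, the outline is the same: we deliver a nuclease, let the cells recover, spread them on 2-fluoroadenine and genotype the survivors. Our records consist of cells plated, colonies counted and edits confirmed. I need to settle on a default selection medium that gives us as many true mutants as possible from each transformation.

Colony counts reflect how many freshly edited cells survive plating, and that number is substantially higher when adenine is present. My default will therefore pair 10 µM 2-fluoroadenine with 5 µg/ml adenine, which still suppresses unedited cells. Neither the missing salvage enzyme nor adenine's harm to wild type justifies omitting it, because neither predicts how new mutants fare. As the supporting data are sparse, I will have users split their first transformation across selection with and without adenine, compare confirmed knockouts per cell plated, and require empty guide-free controls.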